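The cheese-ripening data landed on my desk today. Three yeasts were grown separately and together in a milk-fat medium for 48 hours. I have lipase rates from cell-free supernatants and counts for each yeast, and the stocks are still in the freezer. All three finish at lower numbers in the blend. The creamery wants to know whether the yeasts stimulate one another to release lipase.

My first impulse is to multiply lipase per cell by the blend counts. But that assumes activity tracks numbers, and secreted activity can saturate. If a yeast falls to a third of its density while staying on its plateau, I would credit it with about a third of its contribution and mistake the rest for stimulation.

Support for saturation comes from a narrow set of starch degraders, so I must check these yeasts. I will grow each alone to final densities bracketing both its counts, holding the fat and 48-hour harvest constant. I will compare a proportional fit with V(n) = un/(K + n), where u is the ceiling and K is the density n giving half of it.

I also need to pool supernatants and see that rates add after allowing for dilution. Synergy or enzyme destruction would rule this calculation out.

Then I will total the curves at blend densities (P) and solo densities (S), keeping the summed monoculture measurements as my benchmark. P − S reflects population change. Observed activity minus P is the apparent secretion change, although calibration error lands there too. The creamery gets both, with uncertainties.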